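A test pitched at strong responders can make weak ones vanish altogether. That idea links two things I've been reading.

Hydrogenase complexes on a gel stain only when supplied with hydrogen. Under dilute gas, some appear while even a major one can stay invisible, probably because it needs more. The gap looks like failed assembly.

Tumour cells in blood are counted with labelled antibodies against cytokeratin. A direct stain catches heavily expressing cells and overlooks most faint ones, so checking it only on a bright line gives false reassurance.

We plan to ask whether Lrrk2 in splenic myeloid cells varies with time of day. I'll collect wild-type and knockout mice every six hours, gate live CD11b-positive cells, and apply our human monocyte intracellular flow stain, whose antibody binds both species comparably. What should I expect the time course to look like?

Here too, conditions that suit one target are being asked to reveal another, which may fall short. Human cells correspond to the visible bands and bright line. Mouse cells probably correspond to the missing ones, given that their cultured macrophages contain a fifth as much protein. I may get a flat line at knockout level, even if a rhythm exists.

Native Lrrk2 may be unresolvable whichever clone I buy. Instead of strengthening a reagent, I'll order BAC transgenics (JAX 012466), whose native promoter drives normal mouse Lrrk2 to human-like levels. I'll subtract parallel knockouts at each time point and report any rhythm as that of overexpressing animals.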